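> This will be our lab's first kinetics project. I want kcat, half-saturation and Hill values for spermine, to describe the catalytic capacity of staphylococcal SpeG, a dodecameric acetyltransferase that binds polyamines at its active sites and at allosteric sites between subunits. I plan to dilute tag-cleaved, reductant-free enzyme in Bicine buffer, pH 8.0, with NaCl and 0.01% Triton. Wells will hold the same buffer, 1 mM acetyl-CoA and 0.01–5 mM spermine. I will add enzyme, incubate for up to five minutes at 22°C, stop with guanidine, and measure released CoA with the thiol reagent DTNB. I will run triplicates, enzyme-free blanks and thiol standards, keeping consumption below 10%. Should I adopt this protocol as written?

The chemistry is the easiest part for me to check. There is no reductant to react with DTNB, and Bicine has no primary amine to accept an acetyl group. Spermine can attack acetyl-CoA slowly by itself, but matched enzyme-free blanks subtract that. Protein thiols should be negligible at catalytic concentrations, and Triton limits adsorption. My lowest point yields at most 1 µM CoA, or about 0.014 absorbance per centimeter before dilution, so it will be noisy, but I will see that in the triplicates.

What would I not see? Dividing an endpoint by time assumes that the enzyme is equally active from the moment I add it. Staying below 10% consumption protects against depletion, but says nothing about that assumption.

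Here the allosteric sites lie between subunits, and I am diluting the enzyme without their ligand. As background knowledge, SpeG proteins can adopt different oligomeric states and conformations, influenced by polyamines. Mine might loosen or dissociate on dilution, then recover only gradually in the well. It might equally remain a stable dodecamer, so this is a risk that I cannot settle from the description.

If recovery takes a minute or more, however, the endpoint averages over a lag. That lag would probably be longest at low spermine, steepening the curve and shifting half-saturation upward, while incomplete recovery would lower kcat. I could get tight triplicates and a convincing Hill coefficient that partly describes my order of addition. Neither blanks nor standards would expose it.

I can test this cheaply by preincubating enzyme with spermine and starting with acetyl-CoA, alongside my planned enzyme start. I will stop both at several times from fifteen seconds to five minutes, at low and high spermine, with identical final compositions.

My decision is to run that comparison before adopting the protocol. If both give the same straight line through the origin, I will proceed as written. If preincubation removes a lag or raises the rate, I will preincubate at each assay's spermine concentration and start with acetyl-CoA.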